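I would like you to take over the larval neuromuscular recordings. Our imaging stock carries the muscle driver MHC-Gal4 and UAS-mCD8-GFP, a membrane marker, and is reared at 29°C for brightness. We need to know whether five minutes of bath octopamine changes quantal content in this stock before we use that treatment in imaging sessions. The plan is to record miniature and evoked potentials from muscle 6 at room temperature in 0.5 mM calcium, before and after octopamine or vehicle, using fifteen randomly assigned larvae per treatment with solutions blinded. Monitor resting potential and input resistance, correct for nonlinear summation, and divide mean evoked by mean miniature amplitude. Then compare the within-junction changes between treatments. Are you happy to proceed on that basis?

The calculation depends most on the miniatures we detect being a fair sample of the quanta that make up the evoked response, so I have considered how that could fail in this stock. Gal4 is more active at 29°C, and a muscle loaded with membrane GFP might be leaky or have an altered postsynaptic membrane. Its smallest miniatures could then sink into the noise. If octopamine raised input resistance, some would reappear, the measured miniature mean would rise less than the evoked mean, and we would report extra release where there was none.

That account needs both unusually small miniatures and a postsynaptic effect of the drug. From what I know of muscle 6, miniatures are usually around half a millivolt to a millivolt, comfortably above the noise of a good recording, and nothing you describe suggests that these muscles are unhealthy. The resistance measurements and miniature traces you already plan would also expose the problem. With adequate detection, a resistance change scales both amplitudes similarly and largely cancels in the ratio.

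Could the marker or the warm rearing change the response to octopamine itself? Either could, and that would matter for a claim about wild-type larvae. You are asking about the very animals you will image, however, so any such effect belongs in the answer, and a driver-only group would not alter your decision.

Rundown or drift over five minutes could mimic a drug effect in a simple before-and-after experiment, but your randomised, blinded vehicle group measures that directly. Compression of larger evoked potentials could hide an increase, but low calcium limits it and the summation correction addresses what remains. Fifteen larvae per treatment, with each junction serving as its own baseline, is a reasonable number for a change large enough to matter, and the confidence interval will show what a null result excludes.

None of these objections holds up well enough to justify more work, and I am confident that the design answers your question. Yes, I am happy to take over the recordings and proceed as written.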